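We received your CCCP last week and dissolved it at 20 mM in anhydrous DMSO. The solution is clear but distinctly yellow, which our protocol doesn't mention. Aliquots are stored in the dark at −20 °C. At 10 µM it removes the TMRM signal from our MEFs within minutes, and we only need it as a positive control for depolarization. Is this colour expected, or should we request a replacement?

Yes, the colour is expected, and you don't need a replacement. CCCP is a yellow to orange solid and gives a clear yellow solution in DMSO at 20 mM. Losing the TMRM signal within minutes at 10 µM confirms that yours is working as a depolarization control.

Your storage conditions are fine too. Let each aliquot reach room temperature before opening, since DMSO absorbs moisture, and avoid repeated freezing and thawing. Dilute into medium just before use, with 0.05% DMSO as the matching vehicle control, and keep the serum concentration consistent between experiments, because albumin binds CCCP and reduces its potency.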